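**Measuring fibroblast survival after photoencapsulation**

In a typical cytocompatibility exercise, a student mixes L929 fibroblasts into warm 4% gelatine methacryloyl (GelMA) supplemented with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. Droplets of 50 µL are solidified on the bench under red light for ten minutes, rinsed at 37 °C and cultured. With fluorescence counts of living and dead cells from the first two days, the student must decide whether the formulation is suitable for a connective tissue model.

Viability counts from such gels depend strongly on how warm the cells were while free DMA surrounded them. That exposure outlasts gelation, since a network can form with most double bonds still unreacted. Room-temperature processing can cost half the cells or more, and hurrying to a warm bath gives inadequate protection. The student might therefore reject a usable formulation.

The remedy is to remove the monomer before restoring warmth. Cool the ink as far as pipetting permits, add freshly collected cells, and cure at 4 °C, initially for ten minutes at 625 nm and about 44 mW/cm². Soak each droplet in 3 mL of 4 °C medium for ten minutes, once or twice. Supply new medium, and incubate last. Score survival and spreading on days 0, 1 and 7, keeping a bench-cured comparison because the supporting evidence is slender.

Cooling also affects the material. It can imitate crosslinking, so a cell-free droplet should outlast an hour at 37 °C. It stiffens certain GelMA recipes as well, so time the chilling consistently and test both groups mechanically.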